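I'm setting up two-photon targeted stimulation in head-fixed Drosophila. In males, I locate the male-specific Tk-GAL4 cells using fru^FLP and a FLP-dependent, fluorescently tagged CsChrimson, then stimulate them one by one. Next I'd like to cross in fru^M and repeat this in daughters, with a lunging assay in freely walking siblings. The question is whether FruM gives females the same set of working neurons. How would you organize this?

Change the cross before you book the microscope. Your daughters would be fru^M/fru^FLP, and the allele opposite fru^M affects how many targets you have. Over the fru^4-40 deficiency, fru^M gives females the male complement of about five to six cells per hemibrain. Over a wild-type allele, specification is incomplete, although both genotypes have one FruM-producing copy. The reason is unresolved. Since fru^FLP is hypomorphic, you cannot assume it behaves like either partner, and a weak response could simply reflect missing targets.

1. Put fru^4-40 into your CsChrimson stock, recombining it with third-chromosome transgenes as needed. Cross to fru^M and use fru^M/fru^4-40 daughters as the test of sufficiency.
2. Replace fru^FLP with the brain-restricted Otd-nls:FLPo in every group. Recognize targets by their projections, and confirm them afterward by FruM staining.
3. Prepare +/+, +/fru^4-40 and fru^M/fru^4-40 males to expose effects of the alleles themselves. Add females without fru^M, and fru^F/fru^4-40 males to test necessity. If you keep fru^M/+ females, pilot them separately to learn how many cells they lack.
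4. Collect an anatomical volume from each fly and count somata per hemibrain. Log dim ones too, because a poorly labeled neuron is still present. Compare complete genotypes by ANOVA with Tukey's test.
5. Trace the cells in fixed brains, register them to a standard brain, and compare the volumes of their main projections.
6. Judge any deficit from the females carrying the deficiency. Recovery in them implicates the allele combination, whereas a remaining gap makes a doublesex contribution more plausible. If you later target other populations, test each afresh. P1, for example, depends on doublesex and is not masculinized this way.

Treat lunging as a separate outcome. Even with every cell present, expect activated females to lunge far less than males.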